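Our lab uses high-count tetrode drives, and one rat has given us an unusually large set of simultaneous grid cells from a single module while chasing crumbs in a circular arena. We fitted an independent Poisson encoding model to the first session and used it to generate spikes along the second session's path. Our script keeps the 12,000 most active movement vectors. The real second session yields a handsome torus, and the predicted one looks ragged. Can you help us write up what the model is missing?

First establish whether that ranking survives a different choice of time points. Your script favors recordings, whose strongest activity probably falls on dependable peaks of shared rhythms. In a Poisson model, it collects accidental surpluses of spikes. Switching to random points alone would tilt the comparison the other way.

I would build the paper around three datasets, each sampled two ways. Use the recording, your present model, and a rhythmic version in which all rates are multiplied by one rectified sum of cosines with a mean of one. Read the frequencies from your spike spectra, expecting about 4 and 8 Hz.

From each, take the top 12,000 movement vectors and 12,000 random ones, and keep all later processing identical. Assess H1 and H2 separately against shuffles, check that the long bars overlap, and repeat for about 20 simulations and draws.

Expect random sampling to help the plain model and hurt both the recording and the rhythmic version. If so, report that reversal, with all six results. Support for the oscillation explanation is still thin, and these runs will show how well it fits your data.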